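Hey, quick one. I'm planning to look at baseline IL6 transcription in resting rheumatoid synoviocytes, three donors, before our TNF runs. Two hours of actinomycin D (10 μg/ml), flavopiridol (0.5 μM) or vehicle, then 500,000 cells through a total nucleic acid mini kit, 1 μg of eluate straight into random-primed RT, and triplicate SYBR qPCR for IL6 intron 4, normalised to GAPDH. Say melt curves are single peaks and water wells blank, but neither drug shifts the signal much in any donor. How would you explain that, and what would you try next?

At face value, an intronic signal reports nascent RNA, so you would seem to have IL6 transcription that resists both drugs. That is hard to believe. Actinomycin D blocks elongation on the template, flavopiridol prevents pause release by inhibiting CDK9, and introns usually turn over within minutes. Two hours at those doses should remove most of a real primary transcript signal.

The trouble is the prep. A total nucleic acid kit recovers genomic DNA, and your eluate goes into RT without a DNase step. Primers within intron 4 amplify the gene just as well as cDNA from its unspliced transcript. The products are identical, so you get a single melt peak, and the water wells stay blank because the DNA arrives with the sample.

The amounts make this decisive. Your 500,000 cells contain about a million copies of the IL6 locus, while resting cells may well average less than one unspliced IL6 transcript each, only some of which becomes cDNA. Neither drug removes the DNA, and GAPDH mRNA barely falls in two hours, so the normalised signal would stay nearly flat even if transcription stopped completely.

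I'd first run the existing eluates with and without reverse transcriptase at matched input. If the intron Cq values are within about a cycle, DNA accounts for half or more of the signal. Then treat with DNase, clean up, requantify the RNA and repeat, aiming for no-RT wells that are blank or at least five cycles later. Add a TNF-stimulated sample with and without inhibitor to confirm that you can see transcription rise and fall.

Genomic DNA is by far the likeliest explanation, and this run would leave baseline transcription unmeasured. Once the DNA is gone, expect a much weaker resting signal that either drops with both drugs or sits near your detection limit.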